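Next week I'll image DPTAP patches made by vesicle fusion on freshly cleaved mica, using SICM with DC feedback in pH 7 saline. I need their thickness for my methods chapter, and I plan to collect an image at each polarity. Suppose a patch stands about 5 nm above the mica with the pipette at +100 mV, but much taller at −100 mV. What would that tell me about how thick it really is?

Averaging the two is the natural first move, but it would give me around 9 nm for a roughly 5 nm bilayer. Lipid and mica differ in charge, so apparent height changes with bias, and the errors aren't symmetric.

I'll restore +100 mV, wait 2–5 minutes and rescan. If the height returns, that indicates the artifact. For DPTAP on mica, the +100 mV reading is within about 1 nm, so I'll quote it with that allowance. For anything tighter, I'll measure the step between two stacked DPTAP layers.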